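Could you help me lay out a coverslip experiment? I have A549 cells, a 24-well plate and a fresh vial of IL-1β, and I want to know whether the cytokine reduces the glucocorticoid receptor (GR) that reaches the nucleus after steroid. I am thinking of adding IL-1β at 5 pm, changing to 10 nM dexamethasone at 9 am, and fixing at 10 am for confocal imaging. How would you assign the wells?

The nuclear signal you image at 10 am depends on what the cells had overnight and what surrounds them during that last hour. With IL-1β in both periods, expect it to be about 30% weaker than with steroid alone. Your proposed change to plain dexamethasone would give no clear difference, and you might blame a good vial.

Use one row of six coverslips for each condition:

| Row | 5 pm to 9 am | 9 am to 10 am |
|---|---|---|
| A | Vehicle | Vehicle |
| B | Vehicle | Dexamethasone |
| C | IL-1β | IL-1β |
| D | IL-1β | Dexamethasone and IL-1β |

Use 5 ng/mL IL-1β and 10 nM dexamethasone wherever they appear, and change all four rows identically. After staining, divide row D's mean nuclear intensity by row B's and multiply by 100. You should get around 70. Quantify cytoplasmic and whole-cell GR as well, since the cytokine reduces receptor levels and a dimmer nucleus need not reflect transport alone.

Set aside the morning's IL-1β when you prepare the evening dose, and add it with the steroid.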